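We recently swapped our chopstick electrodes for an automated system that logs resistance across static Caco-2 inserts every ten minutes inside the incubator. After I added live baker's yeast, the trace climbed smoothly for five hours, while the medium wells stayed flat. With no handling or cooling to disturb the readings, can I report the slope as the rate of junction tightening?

Curves like yours appear because live yeast raise Caco-2 resistance nonspecifically for around six hours, perhaps by settling into a resistive layer, although that is unproven. Junctions may be opening underneath, however precisely you log the total. Your slope establishes neither tightening nor integrity.

Instead, add 1 mg/mL Lucifer Yellow apically with the yeast and follow basal fluorescence hourly from zero to at least seven hours. Divide its increase by the increase in dye-only wells. Ratios reliably above one mean leakage, and those below support tightening. Save the logger for baselines and cell-free treatments.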